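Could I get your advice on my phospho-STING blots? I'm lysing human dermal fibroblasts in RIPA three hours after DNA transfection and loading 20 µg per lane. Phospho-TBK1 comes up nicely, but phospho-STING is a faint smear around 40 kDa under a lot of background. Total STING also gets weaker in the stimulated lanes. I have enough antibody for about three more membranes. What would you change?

I'd harvest earlier and load more protein. Activated STING is degraded in lysosomes, so your falling total STING and good phospho-TBK1 suggest that stimulation works but you're losing the target. Use the next membrane for mock, 1, 2 and 3 hours, plus 3 hours with 100 nM bafilomycin A1. Add that an hour after transfection to limit effects on DNA delivery. Include 1 µM diABZI for one hour as a positive control.

Lyse directly in SDS sample buffer with fresh DTT and phosphatase inhibitors, about 80 µL per well of a six-well plate. Sonicate, heat and load roughly 40 µg on a 10% gel, then transfer to PVDF.

For the background, block with 5% BSA in TBST, incubate with the Ser366 antibody overnight at 4°C, typically at 1:1,000, and use secondary at 1:10,000 with four 10-minute washes. Probe for phospho-STING before total STING, expecting it slightly above the main band. Testing spare lysate with secondary alone will show whether that causes the background, without costing any primary.

To stretch the antibody, cut out the 30 to 50 kDa strip, incubate it in a sealed pouch with 1 to 2 mL, and save the solution for reuse.

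If only diABZI gives a clean band, increase DNA delivery. If even that lane smears, try another antibody clone, or use total STING antibody on a Phos-tag gel.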